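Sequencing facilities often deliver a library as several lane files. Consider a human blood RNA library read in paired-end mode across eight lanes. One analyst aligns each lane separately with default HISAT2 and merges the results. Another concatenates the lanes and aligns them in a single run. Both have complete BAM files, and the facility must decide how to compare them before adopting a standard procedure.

Most people would choose whichever procedure gives more unique reads. That criterion can reward missing information. HISAT2 learns junctions while running, and these apparently serve mainly to uncover further placements. Separate lanes reveal fewer, making some ambiguous reads look unique.

Instead, measure the discrepancy as 100 × (merged − single run) / single run for unique reads and secondary alignments. Expect roughly 1% more of the former and 5–10% fewer of the latter, with alignment rate almost unchanged. Support for these sizes is limited, so measure them locally. Then standardize on one or a few multithreaded processes per library.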